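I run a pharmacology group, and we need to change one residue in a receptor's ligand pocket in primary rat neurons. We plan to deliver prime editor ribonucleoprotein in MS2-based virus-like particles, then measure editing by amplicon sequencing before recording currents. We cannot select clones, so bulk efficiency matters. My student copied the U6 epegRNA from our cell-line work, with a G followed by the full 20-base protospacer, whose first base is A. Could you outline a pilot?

The most useful change is to bring that spacer down from 21 nucleotides to 20. A design that works under sustained expression can disappoint when each neuron receives only a little editor for a short time. Guide tends to run short in particles, because epegRNAs bind Cas9 less firmly than standard guides, and a protruding G probably aggravates this. At a sensitive target you could forfeit about two-thirds to four-fifths of your editing.

First, build a guide whose spacer is the unaltered protospacer, starting at A. Build a companion in which G replaces the A. Have your student check that the software, backbone and cloning overhang do not reintroduce a leading base.

Second, add silent changes near the target codon where possible, so that mismatch repair is less likely to reverse the edit. Use a single MS2 hairpin, in stem-loop 2 of the scaffold, since extras can hurt. Match these features in a 21-nucleotide control.

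Third, package and concentrate the three guides in the same session. Quantify capsid by ELISA, then give replicate neuron wells the same series of particle doses from each preparation.

Fourth, collect DNA after roughly three days. Efficiency is the number of reads with the correct edit and no indel, divided by the number of aligned reads. Compare below saturation, because a plateau can make unequal guides look alike. Let this result decide, as the spacer effect has been examined at few targets and neither short form always leads.

Finally, if efficiency is inadequate, supply guide plasmid to some wells and editor plasmid to others a day ahead of the particles. Your cell line can stand in if the neurons transfect badly. Recovery with guide alone implicates guide supply. Follow up with RT-qPCR on the particles, using primers spanning the spacer and 3′ extension, and express the result per particle.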